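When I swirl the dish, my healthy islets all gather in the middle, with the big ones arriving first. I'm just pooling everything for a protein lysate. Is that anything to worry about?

No, that's normal. Swirling sets up an inward current along the bottom of the dish, like the one that gathers tea leaves in a cup, and the big islets settle into it fastest. Since you're pooling everything, just check the edges for small stragglers and carry on. Rinse the islets twice in cold PBS before lysis so that serum or BSA doesn't inflate your protein assay.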